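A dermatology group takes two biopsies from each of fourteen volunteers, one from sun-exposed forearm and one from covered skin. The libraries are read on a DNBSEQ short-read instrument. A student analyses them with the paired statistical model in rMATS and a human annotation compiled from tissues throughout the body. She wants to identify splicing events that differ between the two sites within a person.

**1. Verifying both paths of every significant event comes first. How is it done, and why?**

She should check that each whole path fits a transcript present in skin, using long reads or independent tissue evidence. Without those, she should require split reads across every defining junction. For a cassette exon, she counts the skipping junction and each inclusion junction individually, because a sum can conceal an empty junction. She pools both sites so that a form made at only one survives.

This matters because rMATS builds candidate events from the annotation. Isoforms absent from skin can add many significant calls, some real and some describing structures that are not there. The false ones probably borrow changing reads from expressed isoforms, although that explanation is untested. Pairing accounts for differences between people, and a strict P cutoff demands stronger evidence of changing counts, but neither shows that both paths exist.

**2. How can she discover which calls depend on the annotation?**

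She reruns rMATS with only the isoforms supported at either site, keeping the alignments fixed because annotation also affects mapping. She matches events by coordinates, allowing the two paths to exchange labels, and flags those significant only with the broad annotation. Flagged events that pass verification stay in. She should prune gently, since removing real isoforms loses real events.

**3. What should her report contain?**

For each annotation, it should give unsupported significant calls divided by all significant calls, recalculated at several minimum read counts. She should expect a larger unsupported share with the broad annotation, but must measure it herself, because the evidence comes from a few synthetic genes and the checks are not a validated filter. Important events need RT-PCR confirmation. EventPointer BAM, which builds its splice graph mainly from alignments, can supply a second opinion.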